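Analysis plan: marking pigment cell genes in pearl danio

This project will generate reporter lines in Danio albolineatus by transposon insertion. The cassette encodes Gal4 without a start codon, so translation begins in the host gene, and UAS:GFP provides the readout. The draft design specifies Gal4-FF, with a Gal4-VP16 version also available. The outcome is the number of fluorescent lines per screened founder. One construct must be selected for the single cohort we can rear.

Gal4-VP16 will be the default. Selecting Gal4-FF for safety risks an empty cohort, probably because weak fusions at endogenous levels escape detection, whereas overt toxicity has not been apparent with VP16 fusions. As this evidence is limited to one zebrafish backbone, both constructs will first be injected at 25 pg, with and without 25 pg of transposase mRNA. At three days, we will score the fraction of brightly fluorescent embryos using fixed imaging settings. Controls without transposase must be dark. Gal4-FF will be eligible for rearing only if it matches Gal4-VP16.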